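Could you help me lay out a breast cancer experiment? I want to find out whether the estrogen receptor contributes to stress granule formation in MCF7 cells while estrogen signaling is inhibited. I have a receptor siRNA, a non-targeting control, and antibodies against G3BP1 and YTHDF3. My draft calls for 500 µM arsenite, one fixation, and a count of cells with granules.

Switch to mild stress and several fixations. Estrogen receptor knockdown delays assembly in MCF7 cells under pathway inhibition, and the corresponding androgen receptor delay in LNCaP cells vanishes with strong arsenite or late fixation. Borrow the prostate conditions as a starting point: inhibitor plus 20 µM arsenite, fixed at 30, 60 and 75 minutes. Check that these suit MCF7 by running vehicle and each agent alone, looking for granules only with the combination. Keep 500 µM as your positive control. If knockdown cells lag and then catch up, confirm with an independent siRNA and report delayed assembly.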